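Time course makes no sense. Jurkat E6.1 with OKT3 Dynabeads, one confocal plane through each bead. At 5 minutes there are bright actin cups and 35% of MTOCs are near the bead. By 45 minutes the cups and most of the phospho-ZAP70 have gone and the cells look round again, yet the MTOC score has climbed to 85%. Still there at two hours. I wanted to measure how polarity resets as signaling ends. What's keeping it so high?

The cells have most likely swallowed the beads. An actin cup that disappears as the cell rounds up and phospho-ZAP70 fades fits completed engulfment, which Jurkats can do with anti-CD3 beads. An internalized bead sits in the small pocket of cytoplasm beside the MTOC, so it keeps scoring as polarized after signaling ends.

To check, fix with PFA at 5, 15, 45 and 120 minutes and add far-red anti-mouse IgG before permeabilizing. It will label OKT3 on exposed beads but leave internal ones unstained. Then permeabilize, stain with phalloidin and rabbit anti-pericentrin, and collect full stacks, since one plane can't distinguish a deep cup from a closed one. Dynabeads autofluoresce, so use free beads with and without secondary to set the threshold.

- If the late beads are inside, the 85% mostly reflects uptake. Report the internalized fraction and score only surface contacts, bearing in mind that the few remaining may be unrepresentative.
- If they are outside but the MTOC is several microns away in 3D, the scoring is responsible. Counting only MTOCs visible in the bead's plane selects for close ones, so measure distance to the bead surface in every conjugate.
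- If they are outside and the MTOC is still docked, polarity may really outlast bulk ZAP70 phosphorylation. OKT3 is still present, and weak signaling could maintain it.

To measure resetting, I'd switch to coverslips coated with 10 µg/ml OKT3 and end the signal yourself. Let cells polarize for 15 minutes, add 10 to 20 µM PP2 or 100 nM dasatinib, and fix 0, 5, 15, 30 and 60 minutes later alongside DMSO controls. Confirm that phospho-ZAP70 falls, and measure MTOC height relative to cell height, because the cells may round up. Add fixative gently without washing first, or you may lose the very cells that have reset.

If natural disengagement matters more, image centrin-GFP Jurkats live with SEE-pulsed Raji cells and align the traces to separation, allowing several hours.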